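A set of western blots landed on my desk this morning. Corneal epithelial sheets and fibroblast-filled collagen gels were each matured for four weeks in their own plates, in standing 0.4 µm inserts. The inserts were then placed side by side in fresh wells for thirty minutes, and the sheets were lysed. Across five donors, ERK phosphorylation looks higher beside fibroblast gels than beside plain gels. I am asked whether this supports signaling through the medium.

Most people would start with a paired comparison of normalized band intensities, and that is right here.

I would hesitate if the tissues had shared a well for weeks, because fibroblasts can then reach the neighboring insert and cover the recipient. Reports of that are limited and mixed between labs, so in a long co-culture I would check the sheets for a source marker myself. These tissues spent their four weeks apart and shared fresh wells for only thirty minutes. Fibroblasts cannot crawl out of a gel and colonize another insert in that time.

I will confirm that the bands are unsaturated, subtract background, and divide phosphorylated ERK by total ERK. After averaging technical replicates, I will take the log of the fibroblast-to-control ratio for each donor. I will test those five values against zero with a t test, then convert their mean and 95% interval back to fold changes.

If the increase holds, I will report that the fibroblast gels raised epithelial ERK phosphorylation through the shared medium. No cell tracing is needed.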